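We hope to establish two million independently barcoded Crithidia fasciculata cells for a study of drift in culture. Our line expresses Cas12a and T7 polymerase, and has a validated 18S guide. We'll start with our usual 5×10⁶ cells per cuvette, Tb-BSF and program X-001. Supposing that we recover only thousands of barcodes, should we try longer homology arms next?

You would be stretching a method meant for obtaining a few clones into one for counting millions. Such methods can leave large gains untouched, because nobody has needed them. With cutting already in place, I suspect your delivery conditions and small cell load, and rebuilding the donor could cost weeks without restoring the missing lineages.

In the related Leishmania mexicana, longer arms add little once the site is cut. However, combining Cas12a with the Lonza Basic Parasite Nucleofector kit gives one transfectant per 70–100 cells, about twenty times the Tb-BSF rate. That advantage is unexplained and may not carry over to Crithidia. Try one kit cuvette with 10⁸ cells in kit reagent and 10 µg each of donor and crRNA template, totalling 120 µL. Measure the yield promptly by limiting dilution, and divide two million by it to get your cuvette number.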